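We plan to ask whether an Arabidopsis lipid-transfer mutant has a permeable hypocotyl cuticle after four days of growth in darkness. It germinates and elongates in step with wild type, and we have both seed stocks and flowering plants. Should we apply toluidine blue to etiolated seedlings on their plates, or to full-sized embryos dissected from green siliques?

Slower development could distort the comparison, but your genotypes keep pace.

Testing a covering after rapid growth can mislead when the claim concerns its condition beforehand. Seedlings sometimes leak although their embryos stain normally, possibly because expansion strains the cuticle, and the fault then gets blamed on embryogenesis. That mistake requires a question about embryos. Yours concerns the four-day hypocotyl, so any failure during growth is part of what you want to detect.

Use the seedlings. Give stratified seeds six hours of light and four days of darkness, flood the plates for one minute with 0.05% toluidine blue and 0.4% Tween 20, and rinse gently. Hypocotyls bluer than wild type indicate greater permeability to the dye at exactly the stage you asked about.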